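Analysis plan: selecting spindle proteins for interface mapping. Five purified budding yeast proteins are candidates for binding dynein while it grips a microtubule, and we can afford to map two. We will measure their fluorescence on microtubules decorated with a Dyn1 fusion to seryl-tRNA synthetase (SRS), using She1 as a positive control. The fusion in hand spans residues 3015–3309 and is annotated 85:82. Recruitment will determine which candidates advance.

No candidate will be rejected using the existing fusion alone. Its boundaries specify the weak 89:82 stalk register, four residues longer than the true 85:82 fragment, 3019–3309. Compared with the binding domain grafted onto SRS's own coiled coil, it has about one-ninth the microtubule affinity and recruits less She1 at the same occupancy. She1 remains visible by microscopy, so a working positive control would not reveal the shortfall.

1. We will build the graft by joining Dyn1 3097–3220 directly to 23 residues of the outgoing SRS helix and 29 residues of the return helix, preserving the globular body.

2. We will test each candidate alone on taxol-stabilized microtubules, since the assay requires microtubules it cannot bind unaided. For She1 and other proteins that depend on tubulin's tails, we will remove the tails with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Any candidate that still binds alone will be recorded as unresolved by this assay.

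3. We will titrate the graft and the existing fusion side by side at a fixed candidate concentration. Both are included because the graft's advantage with She1 may or may not extend to these proteins.

4. We will plot recruitment against microtubule-bound fusion and compare the curves where occupancy overlaps. Matching the concentrations added would confuse poorer decoration with poorer partner binding. Lower recruitment on 3015–3309 at matched occupancy will mean that it under-reports that candidate.

5. Where mapping must include the native stalk, we will prepare 3019–3309 with the K3077C/A3250C disulfide, since the corrected boundary alone gives only a partial gain. Its buffers will contain no DTT or beta-mercaptoethanol.

The two mapping slots will be assigned from these paired titrations, with the graft serving as the strong-binding construct and 3015–3309 as the weak comparison.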